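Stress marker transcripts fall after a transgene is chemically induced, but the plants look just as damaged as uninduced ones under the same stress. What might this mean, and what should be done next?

The transgene may dampen the markers without protecting the plant, since markers report signalling and need not determine tolerance, or the stress may be too severe to reveal modest protection. But first rule out the inducer. Estradiol itself can lower unfolded protein response markers in Arabidopsis accumulating the stress metabolite MEcPP, though this may not hold for other stresses or species.

1. Treat parental or empty-vector plants alongside two independent lines, with inducer or vehicle, all under stress. Add unstressed groups if space allows. A similar fall in the controls points to the inducer or induction system. Credit the transgene only with any extra fall, tested as the genotype × inducer interaction.
2. Induce a day ahead, apply three stress intensities, and measure electrolyte leakage, Fv/Fm or regrowth, which catch differences the eye misses.
3. Sample a time course before damage appears, using two stable reference genes, because a shifted peak or dying tissue can mimic repression.

If markers consistently fall further than in inducer-treated controls and damage is unchanged throughout, conclude that the transgene regulates them without measurably altering tolerance.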